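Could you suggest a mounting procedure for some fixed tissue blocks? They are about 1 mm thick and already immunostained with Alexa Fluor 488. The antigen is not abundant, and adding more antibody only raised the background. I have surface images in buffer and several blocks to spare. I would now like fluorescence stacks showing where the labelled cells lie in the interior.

Use a low-iohexol medium such as OPTIClear, which gets part of its refractive index from other solutes. The customary choice, RIMS, is 80-88% w/v iohexol (Histodenz). That compound and its iodinated relatives dim xanthene dyes, yours included, and the penalty rises with the amount of iohexol. Dropping to 32% lessens it without abolishing it. Antifade is unlikely to win the signal back.

Stir 3.2 g iohexol, 2.0 g N-methylglucamine and 2.05 mL 2,2'-thiodiethanol into a little water. Bring the pH to 7-8 with HCl and the volume to 10 mL. Gently agitate washed blocks in at least triple their volume for around six hours at 37 °C. Mount in that same liquid, image straight away, and store in PBS.

Support for this comes largely from dye tests and human brain, so try your spares first. Holding the settings fixed, divide the background-subtracted intensity of surface cells after immersion by their value in buffer. Then confirm that interior cells are visible, and give every block the same soak.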